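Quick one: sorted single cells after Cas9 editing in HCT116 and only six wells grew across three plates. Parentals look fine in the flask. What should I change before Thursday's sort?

My best bet is sorting stress, since HCT116 normally clones well and your recovery is about 2%. Sort at least three days after transfection, from cultures at 50 to 70% confluence, using a 100 µm nozzle, low pressure and a viability dye. Collect into 150 µl of McCoy's with 20% FBS, half of it filtered conditioned medium, and return each plate to the incubator promptly. Leave them for a week, and wait until day 14 to score.

The sorter could also be missing the wells. Have the operator check alignment on a plate lid, including the corners, and use single-cell mode.

The third possibility is that your edit impairs growth. Check the gene's HCT116 score in DepMap today, and genotype the six survivors. If all retain a wild-type or in-frame allele, consider a degron or inducible CRISPRi.

On Thursday, add a plate of parentals, since healthy flask growth says little about cloning. Also hand-plate both populations at 0.5 cells per well. If only the hand-plated cells grow, blame the sort, and if only parentals grow, suspect the transfection or edit. Poor growth throughout points to medium or evaporation.

Put 100 cells in one well per plate to help you focus, and freeze the leftover pool. If recovery stays poor, seed a few hundred cells per 10 cm dish and pick colonies.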